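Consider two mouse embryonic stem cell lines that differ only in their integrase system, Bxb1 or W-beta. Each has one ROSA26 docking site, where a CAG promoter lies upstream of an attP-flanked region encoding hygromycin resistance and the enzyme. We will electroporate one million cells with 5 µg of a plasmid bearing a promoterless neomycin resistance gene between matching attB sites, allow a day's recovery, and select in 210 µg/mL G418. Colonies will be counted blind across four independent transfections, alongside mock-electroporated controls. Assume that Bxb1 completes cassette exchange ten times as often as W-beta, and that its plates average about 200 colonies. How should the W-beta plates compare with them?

I first ask what else could give a G418-resistant colony. The plasmid could integrate randomly beside an active promoter, which the mock plates would not reveal. That background would add to both counts and compress the ratio: 20 extra colonies per plate would turn tenfold into roughly fivefold. However, a promoterless gene needs both a rare integration and a position and orientation that allow expression. My rough estimate is zero to a few such colonies per million cells, too few to obscure the difference.

I also consider recombination at only one pair of sites, which could place the resistance gene behind CAG without completing the exchange. The integrase is already present and the second pair is then on the same molecule, so I expect most intermediates to resolve. Nothing given suggests that they would dominate in either line.

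I therefore expect the W-beta plates to average about 20 colonies, roughly a tenth of the Bxb1 count, with the mock plates essentially empty. Background might raise that slightly. PCR across both junctions and loss of hygromycin resistance in a sample of colonies would confirm complete exchange.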